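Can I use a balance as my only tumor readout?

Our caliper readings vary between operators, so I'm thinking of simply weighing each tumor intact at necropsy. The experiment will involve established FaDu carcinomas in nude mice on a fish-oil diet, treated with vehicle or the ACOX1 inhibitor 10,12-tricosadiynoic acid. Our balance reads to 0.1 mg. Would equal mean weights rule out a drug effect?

They would not, because a balance weighs fluid and dead tissue along with living cancer. In your model, tumors on fish oil release plenty of fluid, and the inhibitor lowers non-necrotic cancer cell numbers in sections without a detectable shift in caliper size. That might partly reflect caliper noise, but if fluid and debris are maintaining the bulk, intact weight could miss the response too.

Take your planned weight, then slice the tumor open, let it drain and weigh it again. The difference tells you how much fluid escaped. Drained weight still includes necrotic tissue, so go on to fix the tumor in 4% paraformaldehyde and prepare 5 µm paraffin sections.

Label the cancer cells with a pan-keratin antibody and the nuclei with Hoechst 33342. Have someone who doesn't know the groups quantify non-necrotic, keratin-positive cells on whole-section scans at 20×. Compare tumors treated for the same length of time, and recut if the apparent effect goes along with torn sections. Use the balance, and report those cell counts with the weights.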